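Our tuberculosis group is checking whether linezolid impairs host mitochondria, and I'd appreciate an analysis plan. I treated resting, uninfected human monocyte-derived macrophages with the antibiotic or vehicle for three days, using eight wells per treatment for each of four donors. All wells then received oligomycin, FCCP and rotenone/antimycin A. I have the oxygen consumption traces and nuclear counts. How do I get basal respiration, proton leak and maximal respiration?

You can use the standard calculations on the plates you already have. Separate wells without FCCP become necessary when macrophages carry a heavy mycobacterial load, because FCCP followed by the inhibitors can then inflate the final rate and make the subtraction too large. Your cells are resting and contain no bacteria, so that trigger is missing.

1. Look through the traces for failed injections, and confirm the usual fall to a low plateau at the end.
2. Normalize each well to its nuclear count.
3. Use that well's lowest rate after rotenone/antimycin A as its non-mitochondrial consumption.
4. Subtract this from the last baseline rate for basal respiration, from the lowest oligomycin rate for leak, and from the highest FCCP rate for maximal respiration.
5. Average the wells for each donor and treatment, then compare linezolid with vehicle as four donor pairs.

Plot each donor's difference along with the mean and its confidence interval. The eight wells are technical replicates, so your sample size is four.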